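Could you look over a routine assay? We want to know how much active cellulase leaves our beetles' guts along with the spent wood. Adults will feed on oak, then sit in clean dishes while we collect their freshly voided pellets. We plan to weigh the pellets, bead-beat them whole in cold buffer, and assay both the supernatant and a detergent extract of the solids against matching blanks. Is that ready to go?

Whenever a sample is ground whole and its activity assigned to the food, I ask what else is in the tube. An extract can't distinguish enzyme among the particles from enzyme in adjoining tissue. With dissected gut segments this matters a good deal, because the midgut wall can contribute most of the cellulase while probably never meeting the wood.

That error requires gut wall in the sample, and yours stays in the beetle. Everything in a voided pellet has left the gut, which is exactly what you want to count, so there is nothing to dissect away.

Go ahead and homogenise the pellets whole. Subtract the blanks, scale each reading by extract volume over assayed volume, add the two extracts, and report the result as cellulase activity voided per gram of pellets.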